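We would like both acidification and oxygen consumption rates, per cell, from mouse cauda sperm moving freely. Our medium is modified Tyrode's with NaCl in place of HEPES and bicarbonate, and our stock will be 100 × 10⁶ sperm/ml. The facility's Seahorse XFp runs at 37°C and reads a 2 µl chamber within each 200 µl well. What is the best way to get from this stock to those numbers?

Most people would first ask whether buffering will hide the acidification, but you have already replaced the two buffers chiefly responsible. The less obvious issue is that your cells can roam the whole well while the instrument watches one small region. Evenly scattered objects appear in such a region only in proportion to its share of the volume.

That share is 1% here. A conventional million-cell load would offer the sensors just 10,000 sperm, and whole-well normalization would understate both rates about 100-fold. Healthy sperm would seem nearly dormant.

About 8 × 10⁶ free sperm per well gives stable values for both rates, with no tethering. Add 80 µl of stock to each of six uncoated wells, keeping two blanks. Spin at 1,300 × g for one minute in each plate orientation, remove the supernatant, and resuspend in 200 µl of medium. Equilibrate for 12 minutes, then repeatedly mix for two, wait for one and measure for three. Despite the crowding, oxygen returns between readings, as your raw trace should confirm. Average cycles three to six, count a mixed 10 µl sample from each well, and normalize to the sperm in 2 µl.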